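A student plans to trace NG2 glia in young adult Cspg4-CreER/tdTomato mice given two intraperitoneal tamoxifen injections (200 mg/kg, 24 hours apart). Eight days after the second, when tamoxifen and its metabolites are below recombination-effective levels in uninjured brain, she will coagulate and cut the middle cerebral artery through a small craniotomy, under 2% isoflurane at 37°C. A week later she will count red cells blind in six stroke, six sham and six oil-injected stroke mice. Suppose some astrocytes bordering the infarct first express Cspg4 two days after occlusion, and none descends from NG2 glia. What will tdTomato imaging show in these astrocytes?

These astrocytes will be tdTomato-negative, apart from any rare background recombination, which the oil-injected stroke mice will reveal.

Labelling requires CreER and enough active drug to be present in the same cell at the same time. The astrocytes were not expressing Cspg4 during the tamoxifen pulse, and they have no labelled ancestor from which to inherit a recombined reporter. They first make CreER ten days after the last injection, when there is too little drug to activate it.

Could opening the blood-brain barrier let in enough drug to restart labelling? That would require a substantial pool in the blood that the barrier had been holding back. Tamoxifen and its active metabolites are lipophilic and already cross the intact barrier readily, so no such pool is expected. Levels are already ineffective at surgery and have two more days to fall.

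She should therefore see red NG2 glia, their oligodendrocyte progeny and some labelled pericytes around the infarct, alongside unlabelled reactive astrocytes, even where those astrocytes now express Cspg4.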